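PIR3.5 is sold as the inactive partner of the kinase inhibitor IPA-3, yet in some leukaemia lines it kills more cells than the inhibitor does. Nobody knows why, and treating that death as background exaggerates the inhibitor's side effects.

Similarly, bacteria engineered to catch non-infectious particles by a surface protein can also bind blank particles lacking it, probably through sugars. Subtracting the blank understates capture. Both controls produce the very signal being measured.

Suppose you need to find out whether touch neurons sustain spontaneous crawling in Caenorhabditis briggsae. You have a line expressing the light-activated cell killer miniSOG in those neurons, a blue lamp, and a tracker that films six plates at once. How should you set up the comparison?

The handiest control, an unlit sibling, also comes with an assumption of inactivity. If it is already slow, it will absorb part of the effect as the blank particles do, and useful neurons may look dispensable.

In C. elegans, touch-neuron miniSOG can impair crawling without illumination, for unknown reasons. Reports are mixed, so in C. briggsae this is a suspicion to test.

1. Prepare carriers and background-matched noncarriers, each lit and unlit.
2. Use undisturbed hermaphrodites on food, allowing 30 minutes to settle and 15 to record.
3. Confirm that a touch-insensitive mutant is slow under these conditions.
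4. Compare the two unlit groups first. If carriers lag, try an independent or lower-expression line before interpreting a null ablation result.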